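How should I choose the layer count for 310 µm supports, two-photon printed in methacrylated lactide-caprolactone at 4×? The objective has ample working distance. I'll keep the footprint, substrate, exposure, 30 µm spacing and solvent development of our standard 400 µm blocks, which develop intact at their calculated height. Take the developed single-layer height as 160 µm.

Hitting the print with the lens is a natural concern, but you have the clearance.

Calculating a stack's height from one layer assumes that the joints survive washing. When spacing is itself inferred from layer height, it can be about five times too wide in this resin, and parts emerge short or broken, probably because they meet at poorly cured edges.

Your spacing, though, already holds in taller developed blocks made the same way, which is the condition for the ordinary formula to apply. Use height = (N − 1)s + h. With s = 30 µm and h = 160 µm, six layers give 310 µm. Print six at your standard settings and develop as usual.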